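A biochemist would naturally assume that energy sources for cell-free protein synthesis are fairly compared in one yeast extract. Yet creatine phosphate wins in desalted extract, while fructose bisphosphate can win in crude extract, probably because desalting strips out small molecules needed to use it.

Neuroscientists meet a similar reversal when seeking a doughnut-shaped pattern in the activity of the brain's grid cells. Keeping the busiest moments favours real recordings, whereas sampling at random favours simple simulations. In both fields, a uniform procedure lies nearer to one candidate's needs.

**Exercise**

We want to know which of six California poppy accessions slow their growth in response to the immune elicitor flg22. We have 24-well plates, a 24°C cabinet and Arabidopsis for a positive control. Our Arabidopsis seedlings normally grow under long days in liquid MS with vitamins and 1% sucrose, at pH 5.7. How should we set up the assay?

**Solution**

Adopting the house recipe would impose one species' conditions on another. The medium would act as the extract or sampling rule does, possibly deciding which accessions look responsive. Here, however, we needn't optimise for each candidate, only find a medium that reveals their responses.

In cultivated poppy, 1% sucrose can mask inhibition while Arabidopsis responds normally. The evidence is thin and the mechanism untested, so in California poppy, a different genus, this remains a suspicion.

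Settle it with a pilot crossing 0% and 1% sucrose with water and 5 µM flg22. Keep MS strength and medium replacement identical, weigh at least eight seedlings per treatment after five to seven days, and repeat. Masking should appear as stronger percentage inhibition without sugar. Use sucrose-free medium if it gives healthy controls and reproducible inhibition, and call no accession insensitive from sugared wells alone.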